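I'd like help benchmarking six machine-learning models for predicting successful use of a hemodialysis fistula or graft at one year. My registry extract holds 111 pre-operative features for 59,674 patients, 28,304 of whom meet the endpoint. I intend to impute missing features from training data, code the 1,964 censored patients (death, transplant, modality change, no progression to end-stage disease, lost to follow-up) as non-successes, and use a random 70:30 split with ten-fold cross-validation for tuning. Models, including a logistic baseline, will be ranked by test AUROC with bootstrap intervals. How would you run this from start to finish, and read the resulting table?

Let's put the counts on the board. We have 28,304 successes and 31,370 non-successes, so the classes are nearly balanced. The split gives about 41,800 training and 17,900 test patients, with roughly 180 training successes per feature. We won't run short of data.

Could the censored patients distort things, given that some had accesses that would have worked? They make up 3.3% of the cohort. If roughly half would have succeeded, about 1,000 labels are wrong, or 3% of the negatives. If those patients resemble true successes, an AUROC of 0.80 falls to roughly 0.79, and similarly for every model. Reordering the table would require models to treat this small group very differently, which is unlikely except in near ties.

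We should also check resolution. Each test AUROC will have a 95% interval of roughly ±0.005 to ±0.008, so gaps of 0.02 should be clear, while gaps of a few thousandths will mean little.

We can therefore run the plan as written. Confirm that all features predate surgery, split once with each patient on one side, and fit imputation and scaling inside each training fold. Give the models comparable tuning effort, refit on the full training set, lock them and score once. Bootstrap the same test patients across models to get paired differences, add calibration and Brier scores, and repeat without the censored patients as a sensitivity check. We read the table as ranking discrimination for observed successful use in this registry, preferring logistic regression unless another model beats it by a clear, useful margin.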